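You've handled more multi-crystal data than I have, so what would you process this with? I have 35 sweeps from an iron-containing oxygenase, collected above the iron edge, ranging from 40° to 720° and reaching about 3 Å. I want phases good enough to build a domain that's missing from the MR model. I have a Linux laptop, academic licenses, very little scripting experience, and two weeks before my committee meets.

I'd use DIALS and xia2.multiplex, followed by MR-SAD in CRANK2. All come with CCP4, need little scripting and cope with unequal sweeps.

1. Integrate each sweep with xia2/DIALS, or reuse the beamline's DIALS files to save days of laptop time.
2. Give the integrated .expt and .refl files to xia2.multiplex with anomalous=True. It resolves indexing ambiguities, scales and clusters the sweeps.
3. Remove outlying crystals and damaged tails, especially from the 720° sweeps. Compare the full merge with the main clusters.
4. Calculate anomalous difference maps with your MR phases, and keep the merge giving the highest iron peak, ideally well above 10σ.
5. Run CRANK2 in MR-SAD mode with the partial model, full sequence and f″ for your wavelength (about 4 electrons just above the edge). Phaser MR-SAD followed by Parrot and ModelCraft is a good second route.

If the iron peak is weak, try phenix.scale_and_merge on the consistently indexed, unmerged sweeps, since its local scaling and weighting can preserve small anomalous differences. Set minimum_datafile_fraction to 0.05 or lower so it keeps your short sweeps. It may not help with iron, so compare peak heights again.

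Iron alone may phase weakly at 3 Å, so use NCS averaging if you have multiple copies. Also try placing an AlphaFold prediction of the missing domain on day one, since that may be the quickest solution. If DIALS struggles with your images, switch to XDS and XSCALE through XDSGUI.

Aim to have a map within a week, leaving the second for building. If the domain stays invisible while the rest improves, it is probably disordered.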